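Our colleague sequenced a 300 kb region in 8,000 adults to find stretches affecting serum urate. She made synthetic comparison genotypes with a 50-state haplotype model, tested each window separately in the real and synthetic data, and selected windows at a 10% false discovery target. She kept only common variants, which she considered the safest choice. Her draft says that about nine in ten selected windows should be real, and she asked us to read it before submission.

The telling detail is that hidden Markov model knockoffs are paired with marginal p-values. This combination can exceed the false discovery target even with 50 states and common variants, plausibly because real windows borrow more signal from causal neighbors than their knockoffs do. She should rerun with sequential knockoffs: regress each variant on correlated neighbors outside its tightly linked cluster and their existing knockoffs, then add permuted residuals to the fit. Before claiming nine in ten, she should run hundreds of simulated traits with known causal variants through the pipeline and confirm that the false fraction averages at most 10%.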